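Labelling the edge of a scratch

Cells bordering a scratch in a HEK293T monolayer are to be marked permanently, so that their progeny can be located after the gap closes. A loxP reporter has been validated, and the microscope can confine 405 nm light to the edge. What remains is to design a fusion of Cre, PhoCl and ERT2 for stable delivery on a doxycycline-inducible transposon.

Arrange the parts as Cre-PhoCl-ERT2-linker-ERT2, leaving the N-terminus of full-length Cre exposed. Cutting the sole PhoCl frees the enzyme from both retention domains together. The intuitive alternative, a cleavable anchor on each side, can turn red in such cells without switching the reporter. Because tandem anchors still leak, induce sparingly, beginning with 2-10 nM doxycycline for one day, then rinse and expose the edge immediately. The design has not been widely tested, so confirm after five to six days that labelling exceeds that in an induced, unexposed dish.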